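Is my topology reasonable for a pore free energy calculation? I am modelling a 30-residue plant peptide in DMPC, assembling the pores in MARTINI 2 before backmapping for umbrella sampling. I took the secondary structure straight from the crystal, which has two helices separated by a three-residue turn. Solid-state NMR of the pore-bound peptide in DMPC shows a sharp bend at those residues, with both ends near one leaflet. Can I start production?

Yes, keep the crystal assignment. A copied turn causes trouble when the real peptide crosses the membrane as a helix, because the coarse-grained hinge can trap U shapes that persist after backmapping and inflate the pore free energy. That situation calls for an entirely helical assignment.

Your NMR places the sharp bend inside the pore itself, so the turn represents the state you want. Build, backmap and sample as planned. Since preparation choices have given mixed results between groups, compare your simulated bend angles and end positions with the NMR data.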